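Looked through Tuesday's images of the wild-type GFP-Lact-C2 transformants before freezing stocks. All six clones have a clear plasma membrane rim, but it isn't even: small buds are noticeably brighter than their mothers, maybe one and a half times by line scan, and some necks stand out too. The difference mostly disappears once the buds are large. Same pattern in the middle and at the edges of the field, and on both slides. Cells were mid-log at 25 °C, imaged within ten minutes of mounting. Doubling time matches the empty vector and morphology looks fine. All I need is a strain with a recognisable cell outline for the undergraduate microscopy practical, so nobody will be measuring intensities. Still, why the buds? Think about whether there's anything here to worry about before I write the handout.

There's nothing to worry about, as this is the expected pattern. Lact-C2 binds phosphatidylserine (PS), which is polarised in budding yeast. Secretory vesicles deliver PS-rich membrane to sites of growth, so it concentrates at emerging buds, small buds and necks. As the bud enlarges, growth spreads over its surface and the difference fades.

Six clones agreeing argues against a transformant oddity, and the consistency across fields and slides argues against uneven illumination or mounting. With normal growth and morphology too, the strain is ready to use.

1. Freeze two clones with clear rims in 15 to 20% glycerol at −80 °C.
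2. Grow the class culture to mid-log at 25 °C under selection, so there are plenty of small buds. Expect some variation in brightness between cells from plasmid copy number.
3. Have students mount fresh cells and focus in transmitted light first to limit bleaching. Try one slide on the teaching microscopes beforehand, and keep Tuesday's images as a backup.

The handout could say: "GFP-Lact-C2 binds phosphatidylserine, a lipid on the inner face of the plasma membrane, and so outlines each cell. Small buds and bud necks often look brighter because this lipid is concentrated where new membrane is being delivered."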